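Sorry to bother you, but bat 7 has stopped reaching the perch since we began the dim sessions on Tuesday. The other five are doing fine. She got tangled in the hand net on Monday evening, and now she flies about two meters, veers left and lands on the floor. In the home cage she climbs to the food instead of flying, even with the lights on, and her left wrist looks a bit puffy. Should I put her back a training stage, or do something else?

Take her off flying and have the vet see her today. A swollen wrist and veering after a net tangle point to an injured left wing, and avoiding flight with the lights on makes the dim sessions a very unlikely cause. Going back a stage won't help, and more crash landings could worsen it.

A sprain or bruising is my best guess, followed by a fracture or dislocation, or a small wound that has become infected. Examination and usually an X-ray will separate them. A sprain generally needs pain relief and a few weeks of rest, a fracture or dislocation may need stabilizing, and infection needs prompt treatment.

1. Call the vet and tell your supervisor. Describe Monday's tangle, the swelling and her flight, and send any existing video rather than flying her again. Use the emergency number if it is after hours, and say straight away if there is bleeding, exposed bone, lethargy or refusal to eat.
2. Move her in a soft cloth to a small, padded cage where she can hang but cannot fly. Keep her warm and near the others, with food and water reachable without climbing.
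3. Weigh her now and daily, and check that she is eating and drinking. A photograph of both wrists at rest will help you track the swelling.
4. Leave stretching, splinting and medication to the vet, because the bones are fragile and overdosing is easy at her size.
5. Suspend any food restriction, record the incident and report it as your protocol requires. Mark her data from Tuesday onward as affected by injury.

Once the vet clears her, start with short flights in normal light over a padded floor. Reintroduce dimming when she flies straight and lands reliably, and stop for a recheck if the veering or swelling returns. The other five can carry on meanwhile. You were right to ask, and it is no bother.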